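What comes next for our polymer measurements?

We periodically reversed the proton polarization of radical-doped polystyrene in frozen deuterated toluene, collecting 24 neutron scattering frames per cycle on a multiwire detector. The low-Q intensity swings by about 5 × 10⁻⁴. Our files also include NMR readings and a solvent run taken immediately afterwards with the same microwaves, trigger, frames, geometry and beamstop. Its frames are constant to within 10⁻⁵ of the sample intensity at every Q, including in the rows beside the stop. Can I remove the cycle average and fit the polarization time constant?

Yes, go ahead. Mean subtraction fails when a detector has a modulation of its own that is locked to the frames. On a wire detector, this can reach several parts in 10,000, imitate a transmission change in leaked beam, and spread along the wires into low Q. The remedy then is to subtract the time-dependent part of an identically cycled blank.

Your solvent run would have revealed that, and it is flat to a fiftieth of your signal, even beside the stop. Subtracting its time dependence would only add noise. The ordinary reduction is as follows.

1. Mask the beamstop region and bad pixels, apply your normal static corrections, and put the frames on a common scale using their counting times or the incident monitor.

2. Average each frame radially to obtain I(Q,k), where k runs over the 24 frames, and carry the counting errors along.

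3. Calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, with the brackets denoting the cycle average. This removes all static scattering, including that of the cell and solvent.

4. To reduce noise, calculate C = (2/24)ΣZ cos(2πk/24) and S = (2/24)ΣZ sin(2πk/24). Keep both. The amplitude is √(C² + S²), and the phase, atan2(S,C), carries information about the lag behind the microwave switching.

5. Rebuild the time curves from C and S and compare them with Z. Include higher harmonics only if the residuals show structure.

6. Fit your build-up model after putting it through the same mean subtraction and harmonic calculation. Include the polarization-dependent incoherent scattering from the sample, and constrain the bulk polarization with your NMR readings.

7. Report the amplitude and time constant with their uncertainties, along with the upper limit on modulation from the solvent run.

That limit applies to the configuration you measured, and it is all you need for this dataset.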